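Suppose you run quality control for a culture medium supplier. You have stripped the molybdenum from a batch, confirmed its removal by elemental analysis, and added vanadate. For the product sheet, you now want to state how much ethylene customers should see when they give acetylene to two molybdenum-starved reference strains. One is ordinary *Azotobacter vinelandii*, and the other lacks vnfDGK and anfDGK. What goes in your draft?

Put down about the same output for both, with ethane near 0.6% of ethylene. You may want to write "inactive" beside the mutant, but then customers could reject perfectly good medium. Those cells build up plenty of NifDK and still have their vanadium cofactor genes. That cofactor plausibly ends up in NifDK, so even ethane cannot tell you that an alternative nitrogenase protein is working. The evidence is limited, so assay both strains before printing anything. To test the explanation, you would omit vanadate and also analyze purified NifDK.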